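Can a well-behaved sample give a false negative? The protein Bcl-xL stays folded when its membrane anchor is deleted for easier purification, yet can stop inhibiting a calcium channel. The anchor possibly positions it at the membrane, or touches the channel itself.

Similarly, a nanobody, a small antibody fragment, can recognise two DNA-packaging histones together but neither alone. Extracts give a band on a blot, probably because the pair reunites there, while purified single histones give blanks. Both simplifications discard something that the interaction needs.

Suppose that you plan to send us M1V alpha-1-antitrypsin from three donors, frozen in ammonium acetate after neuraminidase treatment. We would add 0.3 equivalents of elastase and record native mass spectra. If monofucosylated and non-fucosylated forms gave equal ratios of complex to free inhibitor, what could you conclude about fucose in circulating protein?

Your sample would also be incomplete, so lost support could pass for lack of effect. Sialic acid corresponds to the anchor or second histone: core fucose probably favours elastase capture by repositioning the sialylated tips. Desialylating M1V erases that advantage while leaving the fucose attached, so calling it irrelevant in blood would be wrong.

Equal ratios would describe only the digested protein. Unlike a histone, the missing sugar can't simply be mixed back, so reserve untreated material from every donor. We will run both aliquots at the same elastase dose and compare resolved peaks 146 Da apart. Request this pairing for each new protein or variant.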